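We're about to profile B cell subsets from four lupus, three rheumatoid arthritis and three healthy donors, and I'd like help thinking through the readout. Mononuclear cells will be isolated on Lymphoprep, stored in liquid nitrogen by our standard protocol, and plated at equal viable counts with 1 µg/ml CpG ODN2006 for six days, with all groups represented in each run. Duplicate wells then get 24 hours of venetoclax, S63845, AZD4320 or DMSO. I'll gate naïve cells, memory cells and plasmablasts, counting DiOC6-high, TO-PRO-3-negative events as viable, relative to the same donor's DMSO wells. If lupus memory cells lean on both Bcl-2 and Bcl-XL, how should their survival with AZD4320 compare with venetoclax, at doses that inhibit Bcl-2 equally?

Let's put the targets on the board. Venetoclax inhibits Bcl-2, while AZD4320 inhibits both Bcl-2 and Bcl-XL. With Bcl-2 inhibition matched, the difference is whether Bcl-XL remains available to capture released pro-apoptotic proteins.

Could freezing distort this? Lupus cells may well thaw less successfully, but we plate equal viable counts, culture for six days and normalise to each donor's DMSO wells. Most thaw-related death is over long before dosing. Selective loss could change which cells remain, which matters somewhat between donor groups, but both drugs face the same survivors from the same thaw. To reverse their order, freezing would need to create a lasting, drug-specific resistance, which is implausible.

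Does the denominator really cancel? It does if we count viable memory cells per well, since their percentage among survivors also shifts when other subsets die. CpG changes Bcl-XL expression and drives some memory cells into plasmablasts, so our answer applies to activated cells still in the memory gate, but that selection is also shared by both treatments.

Finally, we need room to see a difference. If venetoclax already killed nearly everything, both would hit the floor, but meaningful Bcl-XL protection should leave survivors at a moderate dose.

So we expect lower lupus memory cell survival with AZD4320 than with venetoclax, seen as fewer DiOC6-high, TO-PRO-3-negative cells relative to DMSO. Venetoclax should give partial killing, or little if Bcl-XL compensates well, and the paired gap within each donor reflects the additional protection from Bcl-XL.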